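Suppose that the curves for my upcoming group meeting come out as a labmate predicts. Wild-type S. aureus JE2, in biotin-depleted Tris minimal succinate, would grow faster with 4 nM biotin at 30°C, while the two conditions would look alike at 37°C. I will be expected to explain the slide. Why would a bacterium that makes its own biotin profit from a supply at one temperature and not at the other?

The prediction matches the known behavior of this strain in this medium. Supplementation trims about a third from the doubling time at 30°C, with no measurable gain at the optimum. The cause is unsettled.

One possibility is that adjusting the membrane to a new temperature raises demand for biotin, which fatty acid synthesis requires. Another is that cells make or retain the vitamin less well away from 37°C. Biotin also helps at 45°C, though less, so cooling alone can't be the whole story. A ΔbioA mutant held to 100 pM biotin has unusually fluid membranes at 37°C and grows especially badly at 30°C. That fits the membrane idea without proving it.

Not every lab gets the same result, so I should confirm ours before explaining it. I'll split a single washed, dilute inoculum across 0 and 4 nM biotin at both temperatures, three wells each, and compare doubling times. The slide will show those measurements, with 30°C as the main assay, and I'll present both explanations as possibilities.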